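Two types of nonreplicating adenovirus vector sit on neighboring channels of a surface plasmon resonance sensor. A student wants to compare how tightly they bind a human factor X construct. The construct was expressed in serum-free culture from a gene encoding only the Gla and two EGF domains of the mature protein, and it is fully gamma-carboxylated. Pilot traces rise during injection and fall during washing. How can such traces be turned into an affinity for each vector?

The response R is proportional to the mass of bound analyte. Let Rmax be the response at saturation and C the injected concentration. Independent, equivalent sites fill at a rate proportional to C and to the number still empty, and they empty at a rate proportional to the number occupied:

dR/dt = kon × C × (Rmax − R) − koff × R.

This assumes that the sample does nothing except bind. With factor X purified from plasma, trace active Xa can disturb the response on certain adenovirus types, possibly by cutting capsid proteins, and such stocks need GGACK treatment and dialysis. Here the construct encodes no protease domain and has never met plasma or serum. There is no source of Xa, so the ordinary analysis applies without pretreatment.

Integrating from R = 0 gives the rising phase:

R(t) = Req × [1 − exp(−(kon × C + koff) × t)].

During washing, C is zero, so the signal decays from its starting value R0:

R(t) = R0 × exp(−koff × t).

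Setting dR/dt to zero gives the plateau, Req = Rmax × C/(C + KD), where KD = koff/kon. The procedure follows from these equations.

1. Measure C using the construct's own extinction coefficient, since concentration errors pass directly into kon. Dilute into running buffer containing 1 mM CaCl₂ and 0.5 mM MgCl₂ to support Gla domain binding.
2. Choose at least four concentrations spanning the pilot KD, and repeat one to test that Rmax stays constant.
3. Use sparse particle surfaces and a flow of 50 µL/min, so that the concentration at the surface stays near C.
4. Follow one wash long enough to see clear decay, which determines koff.
5. Return R to zero with two minutes of buffer containing 3 mM EDTA and no divalent cations, then restore running buffer for one minute.
6. Subtract the reference channel and blanks, and fit each vector's curves together. Compare the resulting KD values only if the equations fit.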